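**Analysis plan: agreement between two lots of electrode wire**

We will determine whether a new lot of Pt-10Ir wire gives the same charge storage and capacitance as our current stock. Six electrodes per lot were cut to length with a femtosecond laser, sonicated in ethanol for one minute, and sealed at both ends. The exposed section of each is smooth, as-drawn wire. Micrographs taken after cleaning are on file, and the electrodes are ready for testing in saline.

**Effect of preparation.** Ultrasonic cleaning biases these measurements when the working surface is laser textured, because fragile microstructures can break away and take charge storage with them. Here the laser touched only the ends, which are sealed, and the measured surface is smooth wire. There is no texture to lose. We will therefore retain the standard cleaning, accept the existing micrographs and analyze the electrodes in the ordinary way.

**Procedure.**

1. We will inspect each electrode for residue, scratches and defective seals. Any exclusion will be decided and recorded before electrical testing.
2. We will measure diameter d and exposed length L, and calculate geometric area as A = πdL. This step deserves the most care, since an area error or leaking seal could masquerade as a difference between lots.
3. We will test electrodes in random order, using one batch of phosphate-buffered saline at constant temperature and the same Ag/AgCl reference.
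4. Each electrode will receive 45 voltammetry cycles from −0.6 to 0.8 V at 50 mV/s. After confirming that the last traces coincide, we will calculate charge storage capacity as ∫|I|dt over the final cycle, divided by A.
5. We will record an impedance spectrum, fit the same Randles model to every electrode, inspect the residuals and divide the fitted capacitance by A.
6. Treating each electrode as one replicate, we will plot all values and report each lot's mean and standard deviation. For both outcomes, we will calculate the difference between means and its 90% Welch confidence interval.

**Decision.** We will accept the new lot if both intervals lie wholly within our chosen tolerance of ±15% of the current lot's mean. An interval that crosses a tolerance limit will count as inconclusive. The conclusion will apply to short-term behavior in saline.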